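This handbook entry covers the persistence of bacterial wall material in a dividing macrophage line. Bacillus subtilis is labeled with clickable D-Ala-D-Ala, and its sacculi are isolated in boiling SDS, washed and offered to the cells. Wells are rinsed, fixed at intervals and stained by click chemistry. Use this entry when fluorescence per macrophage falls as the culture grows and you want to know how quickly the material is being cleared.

1. Sum the background-subtracted fluorescence over each whole well, because macrophage division lowers the signal per cell without removing any label.
2. Use the ordinary chase as it stands. A synthesis block is needed when live bacteria could replace lost label from leftover probe, but SDS-boiled sacculi cannot make new wall.
3. Check for detached cells, since they carry label away and mimic clearance.
4. Fit declining totals to A·exp(−kt) + C and report ln(2)/k as the label's half-life. If totals stay level, report persistence over the period sampled.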